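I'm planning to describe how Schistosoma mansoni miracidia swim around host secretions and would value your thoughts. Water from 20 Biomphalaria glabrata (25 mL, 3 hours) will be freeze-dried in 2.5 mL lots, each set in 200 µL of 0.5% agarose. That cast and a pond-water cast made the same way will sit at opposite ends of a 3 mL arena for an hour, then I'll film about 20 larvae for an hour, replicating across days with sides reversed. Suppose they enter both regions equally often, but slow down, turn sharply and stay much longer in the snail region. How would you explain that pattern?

Let's separate arriving from staying. Equal entries give us no evidence that larvae steer towards the snail cast from a distance. Once inside, though, slower swimming lengthens each crossing, and sharp turns keep them from leaving, so they can accumulate without knowing where the source is.

Could freeze-drying have created an artificial cue? We concentrate 2.5 mL into 200 µL, or 12.5-fold, but complete release into the arena would give only about 0.8 times the original strength. Levels near the cast will be higher, as they are near a snail. We may lose volatiles, but the main known cues are nonvolatile, mucus-derived glycoconjugates and peptides that should tolerate drying. Concentrated pond salts are matched by our control. Processing would have to create a new stimulus to mislead us, which is unlikely when slowing and turning are also the familiar response to fresh snail water.

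So we would explain the pattern as chemokinetic retention by snail secretions, combining a change in speed (orthokinesis) with a change in turning (klinokinesis). This local search would keep miracidia near a host and improve their chance of contact. If turns cluster where larvae start to leave the region, we can add that they are probably responding to falling concentration.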